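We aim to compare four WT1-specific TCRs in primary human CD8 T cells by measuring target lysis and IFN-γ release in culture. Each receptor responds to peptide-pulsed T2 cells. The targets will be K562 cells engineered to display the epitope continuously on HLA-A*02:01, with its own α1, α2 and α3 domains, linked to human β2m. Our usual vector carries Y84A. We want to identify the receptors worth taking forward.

**Design decision.** Standard groove modifications are a concern when an HLA-A2/H-2Kb chimera is fused to mouse β2m. There, Y84A and disulfide-trapped trimers can both go unrecognized, and the preferred starting point is human β2m with Y84 and H74L. Our heavy chain and β2m are entirely human, a setting in which conventional trimers are well established. We will use the Y84A vector as it stands.

**Procedure.**

1. We will insert the epitope directly behind the leader, keeping the 15-residue glycine-serine linker, human β2m, the 20-residue linker and the membrane-anchored heavy chain. A parallel construct will carry an irrelevant HLA-A2-binding peptide.
2. We will transduce K562 cells, stain for HLA-A2 and sort the two lines to similar expression. Staining for β2m would be less informative because human cells make their own.
3. Each T-cell preparation will be checked on pulsed T2 cells, and effector numbers will be adjusted for the fraction expressing the introduced TCR.
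4. A pilot against both lines will set effector-to-target ratios and supernatant dilutions, starting from undiluted samples. It will also confirm recognition of this epitope, as we would for any new insert.
5. The main assays will include untransduced T cells and a receptor with negligible binding. A strong response from the latter would warn that antigen abundance is concealing differences in quality.

**Analysis.** For each receptor and donor, specific killing will be calculated as 100 × (1 − S/C). Here S is the surviving fraction of WT1 targets and C is that of control targets, each relative to wells without T cells. We will subtract control-target IFN-γ from WT1-target IFN-γ and compare receptors within donors, treating the donor as the unit of replication.

**Scope.** A tethered peptide bypasses antigen processing. Leading receptors will therefore proceed to HLA-A2-positive leukemia lines that express WT1 naturally.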